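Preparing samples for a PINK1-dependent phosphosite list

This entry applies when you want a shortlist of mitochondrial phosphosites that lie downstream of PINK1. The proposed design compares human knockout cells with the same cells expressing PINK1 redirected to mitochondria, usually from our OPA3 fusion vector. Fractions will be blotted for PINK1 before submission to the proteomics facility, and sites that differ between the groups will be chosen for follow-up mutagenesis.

A mitochondrial PINK1 band shows that the protein is present, without showing that it works. In one HEK293 line, the OPA3 fusion accumulates but gives no detectable ubiquitin phosphorylation even after depolarization, and such samples would miss real downstream sites.

1. Use HSP60 residues 1–27 fused to PINK1 111–581 by default. It supports roughly wild-type phosphorylation, whereas fusions beginning after Ile111 express but stay inactive.
2. Treat with 10 µM CCCP for 3 hours, because this construct still requires depolarization.
3. Harvest mitochondria cold with phosphatase inhibitors, protease inhibitors and 200 mM chloroacetamide to preserve phosphorylation and ubiquitin chains.
4. Probe separately for PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin, because even autophosphorylated PINK1 can leave ubiquitin unmodified.
5. Pilot the OPA3 fusion beside wild type, inactive D384A and the HSP60 fusion, with and without CCCP, since its behavior differs between laboratories. Plan on it being silent, and approve it only if it signals at depolarized wild-type abundance.
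6. Submit depolarized HSP60-fusion samples with clear phospho-ubiquitin, alongside identically treated knockout and D384A samples, and build the shortlist from that comparison.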